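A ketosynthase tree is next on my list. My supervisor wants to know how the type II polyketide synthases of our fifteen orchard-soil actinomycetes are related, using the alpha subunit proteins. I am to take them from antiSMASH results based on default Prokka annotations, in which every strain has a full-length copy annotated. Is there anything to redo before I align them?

Prokka's habit of discarding genes that overlap predicted RNAs would matter if I were counting which genes each cluster contains. For that, I would let antiSMASH call genes from every strain's raw DNA. My tree needs just one protein per strain, however, and all fifteen are there at full length. Leaving out a neighbouring gene cannot alter those sequences. I will export the ketosynthases from the current results, align them and build the tree.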